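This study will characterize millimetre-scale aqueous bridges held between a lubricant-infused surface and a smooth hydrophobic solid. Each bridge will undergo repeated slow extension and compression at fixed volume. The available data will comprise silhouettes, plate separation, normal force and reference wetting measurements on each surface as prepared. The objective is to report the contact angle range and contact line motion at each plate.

Each end's angle and radius will be analysed separately against separation. We will assume neither dry limits nor lubrication for the solid, because oil carried along the bridge can form a ridge that pins it. We anticipate sliding almost entirely at the infused end, with the solid's angle sweeping about twice its dry range. We will therefore report the full loop without fitting advancing or receding plateaus. As support for this mechanism is indirect, dyed oil will test for transfer, and sessile drop volume cycling before and after exposure will test for widening.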